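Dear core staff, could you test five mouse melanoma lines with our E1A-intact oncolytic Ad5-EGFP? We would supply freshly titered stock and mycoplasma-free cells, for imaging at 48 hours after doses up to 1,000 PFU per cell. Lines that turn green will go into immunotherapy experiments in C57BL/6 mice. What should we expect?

Most clients worry about weak stock, but yours will be freshly titered. Our concern is that you would score entry by something that takes further steps to appear. Anything that stops partway then counts as negative. Bacterial geneticists likewise miss gene duplications when they watch a neighboring fluorescent marker, which brightens only if it was copied too.

Here, infection can stall before EGFP becomes detectable, so expect that your green list may omit useful models. A mouse line with no fluorescence, hexon or killing can still express the early protein E1A, raise MHC I and CD80, and respond in mice. How often is unknown, as the evidence covers one line.

Please order E1A blots at 24 and 48 hours, with a permissive human line and an immediately washed carryover control. Keep every line making new E1A, and drop only those still negative at 1,000 PFU per cell while the human control works.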